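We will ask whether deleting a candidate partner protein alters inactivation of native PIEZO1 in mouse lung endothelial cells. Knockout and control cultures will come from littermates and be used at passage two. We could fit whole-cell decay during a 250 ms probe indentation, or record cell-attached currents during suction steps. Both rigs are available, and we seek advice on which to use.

Review. Drift in culture is the familiar criticism, but the passages are matched.

The first option fixes how far a yielding body is deformed. Stress in such a body ebbs, so the response can end without any built-in timer. Here, channels closing as the endothelial cell relaxes could conceal a loss of inactivation, and the partner would be judged irrelevant. In transfected cells, poking can give seriously defective PIEZO1 a normal time constant, probably through such deactivation. The evidence across laboratories is mixed, and its extension to endothelium needs checking.

I recommend suction as the primary assay. Hold patches at −60 mV in high potassium, give 500 ms steps to about −80 mmHg, and compare peak-to-final current ratios near saturation. Because patches also adapt, measure how much 500 ms at −20 mmHg reduces an immediately following −60 mmHg response. Poke some cultures to learn whether the methods agree, but claim unchanged inactivation only if both suction measures match littermate controls.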